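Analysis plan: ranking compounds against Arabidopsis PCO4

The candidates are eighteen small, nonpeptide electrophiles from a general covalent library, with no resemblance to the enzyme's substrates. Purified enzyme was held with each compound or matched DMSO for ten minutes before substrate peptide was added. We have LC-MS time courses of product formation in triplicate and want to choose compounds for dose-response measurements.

The ten-minute preincubation would be a concern with unreactive substrate mimics, which can leave PCO4 several times faster than its control and so disguise inhibition. Such candidates need to be added together with substrate. Ours are covalent small molecules unrelated to the substrate, so preincubation is appropriate and gives them time to react.

We will analyze the existing data as usual. We will fit the linear part of each time course, divide each compound's rate by the matched DMSO rate, and advance compounds whose ratios fall below one by more than control scatter.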